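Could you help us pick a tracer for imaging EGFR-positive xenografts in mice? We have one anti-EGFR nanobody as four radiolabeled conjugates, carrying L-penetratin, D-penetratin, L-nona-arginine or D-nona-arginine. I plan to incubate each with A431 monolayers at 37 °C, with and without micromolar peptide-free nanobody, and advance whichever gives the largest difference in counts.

That ranking could reward off-target binding, because peptide-free nanobody partly blocks the L-penetratin conjugate even on nominally EGFR-negative HEK293 cells. Your difference is not a guaranteed minimum for receptor binding.

Peptides and stereoisomers behave differently, so run all four on a verified A431 EGFR knockout too, with and without blocker under matching conditions. Wherever knockout counts fall beyond replicate scatter, first try deducting that fall from the A431 fall. Treat this as an unvalidated estimate that assumes equal displaceable background. Choose your tracer with corrected and uncorrected values side by side.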